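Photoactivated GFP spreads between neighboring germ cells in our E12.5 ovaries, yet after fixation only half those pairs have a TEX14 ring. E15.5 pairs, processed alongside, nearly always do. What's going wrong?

Probably nothing is wrong. TEX14 accumulates after bridges form, so roughly half can lack it at E12.5, while nearly all have it by E14.5. Some of your pairs may also be sisters finishing cytokinesis, which share GFP until abscission.

Costain photoactivated pairs for RacGAP (RACGAP1), TEX14 and tubulin. RacGAP marks bridges before TEX14 arrives, though it also labels midbodies. A ring without a dense microtubule bundle favors a stable bridge, while a bundle suggests recent division. Repeat photoactivation with a longer live follow-up to see whether coupling persists for several hours, and fix other pairs immediately, since bridges can break.

Also check that GFP rises in the neighbor after the pulse, excluding direct activation, and search the whole stack for a connection through a third cell. If pairs remain unexplained, use correlative electron microscopy. Meanwhile, count bridges by RacGAP and score TEX14 separately as maturity, including partial rings. Requiring TEX14 would make maturation look like rising connectivity.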